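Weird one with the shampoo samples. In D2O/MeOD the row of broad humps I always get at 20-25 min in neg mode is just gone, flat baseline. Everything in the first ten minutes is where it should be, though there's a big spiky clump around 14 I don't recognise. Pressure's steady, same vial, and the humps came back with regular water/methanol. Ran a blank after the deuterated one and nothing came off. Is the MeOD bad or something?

The MeOD is probably fine. I'd bet the clump at 14 minutes is your humps, likely laureth sulfates, eluting early. In D2O/MeOD, long-tailed surfactants from the final methanol hold can bunch into sharp peaks near the gradient's end while earlier peaks barely move. The cause is unclear and it may vary by column. The clean blank argues against them being stuck.

- Compare the clump's spectrum with the humps. Look for m/z 265.15, 309.17 and 353.20, spaced by 44.03. These anions have no exchangeable hydrogens, so their masses won't shift.
- If they match, run their MS/MS and matching windows from two minutes before the gradient ends to past 25 minutes. Dilute tenfold if overloaded. Missing buffer also shifts retention, so if you left out your usual additive (typically 5 to 10 mM ammonium acetate), add it, equilibrate for 20 column volumes and reinject.
- If they don't, check the blank at 14 minutes for solvent contamination, then infuse diluted shampoo in high-B deuterated eluent. An unstable signal calls for a lower spray voltage.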